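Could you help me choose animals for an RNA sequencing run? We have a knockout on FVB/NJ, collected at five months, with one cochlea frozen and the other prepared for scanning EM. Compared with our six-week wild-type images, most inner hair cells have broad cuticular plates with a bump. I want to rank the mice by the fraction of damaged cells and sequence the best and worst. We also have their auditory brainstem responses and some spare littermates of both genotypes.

Your reference mice are over three months younger than your knockouts. Wild-type FVB/NJ plates can enlarge and develop a small knob by about four months, so your ranking could sort animals by a normal feature.

Hold the sequencing and image five-month wild-type littermates at the same cochlear position and viewing angle. Record apical area and knob presence separately. The age change is known from only one colony, so let these animals define normal in yours. If your criteria flag many of their cells, revise them.

Next, examine radial sections from both genotypes by transmission EM, because normal and diseased bulges can look alike from above. A uniformly dense plate is normal even if it overhangs a neighbor. A discontinuous plate, or one displaced to the cell border, indicates pathology.

Then calculate affected cells divided by cells examined, separately for plates and bundles, and plot each against response amplitude loss at the corresponding frequency. Rank by plate score only if it exceeds the littermate range and the sections support real damage.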